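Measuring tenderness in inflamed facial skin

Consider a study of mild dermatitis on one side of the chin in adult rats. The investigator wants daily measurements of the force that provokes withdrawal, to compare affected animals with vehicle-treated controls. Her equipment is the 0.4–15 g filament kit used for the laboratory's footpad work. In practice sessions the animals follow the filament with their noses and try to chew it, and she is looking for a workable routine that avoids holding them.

Food solves the access problem but changes the forces required. A rat taught to stand upright and eat continuously from the fingers presents its chin and ignores the filament. It also typically withdraws only at around 16–32 g, so a footpad kit could miss a substantial fall in threshold.

Train with sweet biscuit for about 12 days, removing it upon snatching. Extend the series to 40 g, using 1.6, 2, 4, 8, 15, 26, 33 and 40 g. From 8 g, move down one filament after each flinch and up after each negative, gathering six responses near threshold. The estimate in grams is the final force multiplied by 10^(0.20k), with k taken from Dixon's table. Any fasting needs ethical approval and a consistent schedule, which may rule out daily sessions.

Healthy skin opposite the lesion is an unsafe sole reference. After nerve injury its threshold can rise, simulating tenderness on the affected side. Whether dermatitis does likewise is unknown, so follow both sides against three baselines and the vehicle group, confirming first that baselines are within range.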